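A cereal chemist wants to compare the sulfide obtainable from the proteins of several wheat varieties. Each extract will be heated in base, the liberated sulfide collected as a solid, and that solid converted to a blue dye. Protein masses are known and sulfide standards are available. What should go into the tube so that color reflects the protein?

Blank-corrected absorbance is A = kmSfr, where k is the calibration slope, m the protein mass, S the releasable sulfur per mass, f the fraction released and r the recovery relative to standards. Thus A/(km) approaches S only as fr approaches one.

Alkali and time raise f without a reductant. Ascorbate sharply reduces fr in NaOH at 80 °C, so exclude it. Zinc present throughout heating protects r. Hence use only 0.2 M trisodium phosphate (more repeatable than NaOH), 0.12 M SDS and 38 mM zinc acetate, at 95 °C for 45 minutes, verifying that A has stopped rising.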